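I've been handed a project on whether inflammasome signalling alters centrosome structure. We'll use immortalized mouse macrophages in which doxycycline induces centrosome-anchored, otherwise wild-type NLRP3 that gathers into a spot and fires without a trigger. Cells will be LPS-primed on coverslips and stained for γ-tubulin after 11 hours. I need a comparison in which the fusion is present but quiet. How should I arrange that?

The anchor both positions this protein and activates it by concentrating it. Wherever proximity is imposed like that, I should doubt an inhibitor that works by latching the resting form, because the packing may pull against the latch.

My reflex choice, MCC950, is just such a latch for the NACHT domain. If it failed unnoticed, I'd compare two signalling populations, see similar centrosomes, and wrongly report that signalling has no effect.

And centrosomal NLRP3 does resist MCC950 in these cells, up to 10 µM and even when dosed before expression, probably because clustering eases NACHT open. That doesn't mean the domain is bypassed, and other NLRP3 inhibitors remain effective.

So I'll titrate RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM, starting half an hour before LPS and doxycycline. I'll measure IL-1β from the coverslip wells against vehicle and check that the spot still forms. The dose I take forward will be the most suppressive one that leaves a NACHT-free, trimerized pyrin domain signalling normally.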